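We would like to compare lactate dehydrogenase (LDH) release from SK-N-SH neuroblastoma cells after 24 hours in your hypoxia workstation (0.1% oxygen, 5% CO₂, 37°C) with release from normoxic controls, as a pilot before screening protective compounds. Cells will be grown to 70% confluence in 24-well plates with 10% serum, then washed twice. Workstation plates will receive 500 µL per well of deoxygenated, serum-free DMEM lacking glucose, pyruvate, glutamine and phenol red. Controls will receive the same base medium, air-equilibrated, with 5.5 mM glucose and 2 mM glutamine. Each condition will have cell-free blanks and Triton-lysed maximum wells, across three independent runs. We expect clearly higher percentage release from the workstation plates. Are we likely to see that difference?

The assay registers LDH activity in the medium, so I need cells to rupture and the released enzyme to remain active. At 0.1% oxygen, respiration is severely restricted, and without glucose, glycolysis cannot compensate once glycogen is spent. Glutamine and pyruvate are gone too. Over 24 hours, I expect ATP failure and substantial lysis.

Could leftover fuel rescue them? If each wash leaves 20 µL behind in 500 µL, even 25 mM glucose falls to a few micromolar after two washes and the final feed. Oxygen escaping from the plastic could delay hypoxia by a few hours, but the medium is already deoxygenated and most of the day remains.

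Could the controls die as well? Serum withdrawal and washing may raise their baseline, but both arms share those stresses. Controls have 2.75 µmol of glucose, and roughly 200,000 cells using 0.3 pmol each per hour would consume about half of it, so they should stay fuelled.

Could death be hidden? Hypoxia or starvation may change LDH content and cell number, but each condition has its own Triton maximum. Some enzyme released early may decay. Still, if 60% of cells lysed and half that activity vanished, release would read about 43% against an endpoint whole-well maximum, so the gap would narrow without closing. Neither medium contains serum LDH, pyruvate or phenol red to interfere, and evaporation should concentrate sample and maximum wells similarly.

The comparison measures combined oxygen and nutrient deprivation, which is a suitable injury for a protection screen. Its size is for the pilot to establish, but I expect clearly higher percentage release from the workstation plates, and I would go ahead as planned.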